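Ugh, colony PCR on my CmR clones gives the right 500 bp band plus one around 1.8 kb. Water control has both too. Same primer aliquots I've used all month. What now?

Most likely a reagent has picked up template or old PCR product, and those much-opened primer aliquots are the first suspect. With both bands in the water control, you can't score this run, though the clones may well be fine.

I'd repeat with fresh primer dilutions, new water and unopened master mix, using filter tips and pipettes that haven't handled PCR products. Test a few clones alongside water, the untransformed parent and a positive control if you have one, added last.

- If the water is clean, discard the old reagents and rescreen. One extra water reaction with the old primers will tell you whether they were responsible.
- If both bands persist, suspect the primer stocks or workspace. Wipe the bench and pipettes with 10% bleach, then water, and reorder the primers, ideally with one outside the old amplicons so carryover can't amplify.
- If the water is clean but clones still give 1.8 kb, compare with the parent and your map. If that size fits the unmodified locus or starting plasmid, restreak to separate a mixed colony. Otherwise, raise the annealing temperature by 2 to 3°C to reduce mispriming.

Stay at 25 to 30 cycles, since more brings up trace contamination. Start overnights of three or four clones in chloramphenicol today, so you can fall back on a digest or sequencing.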